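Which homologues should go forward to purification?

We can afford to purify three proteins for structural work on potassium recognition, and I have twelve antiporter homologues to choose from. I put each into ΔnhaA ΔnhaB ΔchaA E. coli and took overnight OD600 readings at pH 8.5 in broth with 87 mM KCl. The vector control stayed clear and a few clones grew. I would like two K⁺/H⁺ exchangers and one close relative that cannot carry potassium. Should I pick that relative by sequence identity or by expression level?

Rescreen all twelve at pH 8.0 with no added KCl before choosing. Cells with a working K⁺/H⁺ antiporter can fail at pH 8.5, so your supposed noncarrier might transport potassium and undermine the structural comparison. Lowering the pH alone won't settle it, because 87 mM KCl lets the vector control grow at 8.0.

Use 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris, avoiding sodium or potassium salts and hydroxides. Inoculate at 1% from pH 7.0 starters grown without KCl to an OD600 of 1.0, and wait a full 24 hours at 37 °C. Every strain should grow at pH 7.0. At 8.0, require growth from a known K⁺/H⁺ antiporter and none from the vector or a Na⁺(Li⁺)-only antiporter.

This screen has not been widely validated and could miss weak potassium binders, so also compare negatives with the vector in 87 mM KCl. Then check your finalists by acridine orange dequenching in everted vesicles, using sodium-free KCl. Choose the closest well-expressed relative that also lacks potassium activity there.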